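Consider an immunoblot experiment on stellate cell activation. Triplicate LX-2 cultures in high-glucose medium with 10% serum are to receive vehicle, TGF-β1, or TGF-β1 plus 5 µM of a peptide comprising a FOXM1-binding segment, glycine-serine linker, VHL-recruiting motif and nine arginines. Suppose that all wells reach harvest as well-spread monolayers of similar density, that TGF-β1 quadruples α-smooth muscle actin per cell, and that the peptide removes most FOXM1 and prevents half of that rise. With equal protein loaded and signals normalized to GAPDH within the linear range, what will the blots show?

Taking vehicle α-smooth muscle actin as 1, TGF-β1 brings it to 4, and preventing half of that three-unit rise leaves 2.5.

A peptide carrying nine arginines can damage membranes, so it is fair to ask whether a weaker band could reflect toxicity. Your wells all reach harvest well spread and at similar density, though, which argues against killing on the scale required. Equal protein loading also means that simply having fewer cells wouldn't lower the band. The other consideration is GAPDH, since TGF-β1 and FOXM1 can both influence glycolysis. To hide the peptide's effect, GAPDH per cell would have to fall by nearly 40% relative to TGF-β1 alone. A modest drift is more plausible, and a total protein stain would reveal a change that large.

You should therefore see α-smooth muscle actin at about 42 kDa in all lanes, with normalized intensities near 1, 4 and 2.5 for vehicle, TGF-β1 and TGF-β1 plus peptide. The peptide lanes will be roughly 35 to 40% weaker than TGF-β1 alone but still clearly above vehicle. FOXM1 will be much fainter in the peptide lanes, and GAPDH should be about even throughout.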